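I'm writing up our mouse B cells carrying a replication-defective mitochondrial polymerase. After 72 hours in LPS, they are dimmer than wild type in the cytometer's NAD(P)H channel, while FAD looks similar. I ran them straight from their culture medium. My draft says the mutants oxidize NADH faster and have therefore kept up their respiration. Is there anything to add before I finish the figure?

Hold that conclusion until you have challenged them with oligomycin. Sudden respiratory blockade builds up NADH, but chronically deficient B cells can retain resting-like NAD(P)H, pushing FAD/(NAD(P)H+FAD) upward.

Add resting samples of each genotype, and give everything 45–60 minutes in fresh assay medium, plus or minus glucose. Take baselines, then follow oligomycin, titrated around 10 µM, to a plateau. If wild-type NAD(P)H climbs while the mutants stay flat, they probably respire less. Not every lab sees this pattern, so back the figure with oxygen uptake measurements.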